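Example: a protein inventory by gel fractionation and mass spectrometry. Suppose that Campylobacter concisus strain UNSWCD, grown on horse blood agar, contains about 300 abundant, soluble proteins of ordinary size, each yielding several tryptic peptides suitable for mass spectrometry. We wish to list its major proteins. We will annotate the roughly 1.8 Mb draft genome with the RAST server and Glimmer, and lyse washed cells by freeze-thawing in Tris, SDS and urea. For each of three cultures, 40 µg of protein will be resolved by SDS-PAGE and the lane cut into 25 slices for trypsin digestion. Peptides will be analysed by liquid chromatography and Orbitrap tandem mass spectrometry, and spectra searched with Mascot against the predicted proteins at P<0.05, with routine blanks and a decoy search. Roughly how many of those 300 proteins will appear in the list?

I am matching spectra against predicted proteins, so I first ask how that database differs from the sample. It comes from the same strain, which removes sequence divergence as a concern. A draft can lose genes at contig breaks or through missed predictions, but ordinary-sized bacterial genes are called reliably, and a wrong start site or partial gene usually leaves several peptides to match. I would expect losses of a few percent at most.

The sample may also carry horse proteins from the agar, which the database lacks. Washing removes most of them, and the remainder would have to dominate many slices to hide abundant bacterial proteins. I would add horse sequences and common contaminants to the search to limit false assignments.

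I also wonder about urea carbamylating the proteins, but that becomes substantial mainly with heating or old solutions, and each protein offers several chances of identification. Meanwhile, 40 µg gives roughly 100 ng per major protein, with only about a dozen of them per slice on average, comfortably within an Orbitrap's sensitivity and sampling capacity.

I therefore expect nearly all of the 300 to appear, roughly 285 to 300 across the three cultures, along with many less abundant proteins.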